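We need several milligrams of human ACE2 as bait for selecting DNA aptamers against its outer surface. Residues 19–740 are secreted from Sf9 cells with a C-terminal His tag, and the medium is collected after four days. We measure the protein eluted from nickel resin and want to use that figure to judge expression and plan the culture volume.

Nickel yield roughly equals protein secreted × fraction still tagged × column recovery. It therefore tracks expression only if tags survive. ACE2 is a zinc carboxypeptidase, which trims C-terminal residues, and it can remove its own tag throughout culture. The second factor collapses while secretion stays normal, so protection must begin before harvest.

Adding 1 mM EDTA at infection preserves tags but yields 1 mg/L or less. Since bait needs no activity, block the substrate pocket with T371W, omit EDTA, and expect about 10 mg/L. Confirm tag retention with paired anti-ACE2 and anti-His blots.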